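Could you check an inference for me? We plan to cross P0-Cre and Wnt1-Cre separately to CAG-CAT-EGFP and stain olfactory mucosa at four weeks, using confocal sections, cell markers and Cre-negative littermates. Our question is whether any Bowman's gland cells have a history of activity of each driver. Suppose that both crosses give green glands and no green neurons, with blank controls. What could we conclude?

Your crosses rely on a common detector, so anything it overlooks will be overlooked twice. That misleads people when they treat the repeated blank as proof of absence. This reporter can indeed miss postnatal receptor neurons with both drivers, although P0-Cre with ROSA26-lacZ labels some. Reports are mixed, and anyone making a claim about neurons should check recombination and expression and compare reporters.

You, however, are asking whether any gland cells are positive. Missed neurons, however numerous, cannot take away labelled gland cells, and your littermates would show that the signal requires Cre. Go ahead with the crosses as planned. If they come out as you describe, conclude that each driver has been active in some gland cells or their ancestors.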